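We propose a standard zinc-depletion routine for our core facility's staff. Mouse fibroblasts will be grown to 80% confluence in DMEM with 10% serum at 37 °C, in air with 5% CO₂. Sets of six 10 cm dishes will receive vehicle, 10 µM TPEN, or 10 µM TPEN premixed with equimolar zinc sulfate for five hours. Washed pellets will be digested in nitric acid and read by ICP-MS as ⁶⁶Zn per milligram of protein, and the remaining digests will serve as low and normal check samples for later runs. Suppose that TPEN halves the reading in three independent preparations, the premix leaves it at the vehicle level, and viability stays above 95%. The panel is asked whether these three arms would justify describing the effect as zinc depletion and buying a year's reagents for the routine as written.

My first concern with TPEN is that it also binds copper and iron, so a zinc premix alone cannot prove that a biological response is specific to zinc. Here, though, the outcome is zinc itself, measured by mass. Binding other metals would not make a fall in zinc untrue.

Could TPEN merely hide the metal? That would matter with a fluorescent indicator, but acid digestion and ICP-MS count bound and free zinc alike. Chelated zinc remaining inside cells would still register, so a lower reading means that less remains in the washed pellet. An analytical artefact from TPEN is also unlikely after digestion, especially when the premix reads normally. Background zinc contamination would tend to shrink the difference.

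Too little chelator would be consumed by zinc in the serum, while too much, or too long an exposure, would kill cells and release their contents. A reproducible halving with viability above 95% puts 10 µM for five hours in the useful interval. The denominator is an unlikely explanation, since protein per cell would have to double in five hours to produce the result on its own. The premix further shows that the effect needs TPEN with an available binding site.

Serum zinc varies between lots, but a typical contribution at 10% serum is a few micromolar, leaving the chelator in excess. The retained digests do not depend on cells behaving identically next time, and zinc is stable in properly sealed acid solutions, so they are suitable check samples.

I am confident that these results would justify calling the effect depletion of total cellular zinc, which is all the routine needs to claim. I would approve the three arms as written and buy the year's reagents.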